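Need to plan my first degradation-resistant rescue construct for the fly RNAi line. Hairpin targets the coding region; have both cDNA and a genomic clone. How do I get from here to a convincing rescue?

I'd recode the cDNA, keeping the protein unchanged.

1. Synthesize the entire hairpin target region with synonymous changes, avoiding rare codons and leaving no perfect match longer than about 15 nucleotides.
2. Clone recoded and wild-type versions into pUASTattB and integrate both at one landing site, separate from the hairpin's.
3. Compare driver plus hairpin with each construct and with UAS-GFP, which controls for Gal4 dilution. Also test the recoded construct without the hairpin for overexpression effects.
4. Score blind, and confirm by qPCR with endogenous UTR primers that knockdown persists in rescued flies.

Recode the genomic clone instead if dosage or isoforms matter, keeping splice sites intact. A D. pseudoobscura genomic ortholog is another option if sufficiently diverged. Avoid attP40 homozygotes, which can have their own phenotypes.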